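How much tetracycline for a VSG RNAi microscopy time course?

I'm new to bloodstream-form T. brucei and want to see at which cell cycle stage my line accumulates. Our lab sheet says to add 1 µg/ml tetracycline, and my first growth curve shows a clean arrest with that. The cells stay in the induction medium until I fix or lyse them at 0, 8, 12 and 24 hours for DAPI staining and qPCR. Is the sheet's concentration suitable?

Yes, use 1 µg/ml. The size of the dose becomes a concern when you remove the inducer to ask whether cells recover, because carryover might keep RNAi running. For that purpose you would titrate doxycycline around 300 pg/ml to the lowest fully arresting dose, as tetracycline at its own working minimum of about 2 ng/ml is reportedly less reproducible.

Your cells remain in inducer until they are fixed or lysed. Nothing you measure depends on switching the knockdown off, so a comfortably saturating dose suits you and finding the minimum would add nothing.

1. Grow the line with its usual selection drugs in medium containing tetracycline-free serum, so that the control is properly uninduced.
2. Split a log-phase culture into two flasks. Choose a density at which the control won't overgrow within 24 hours, and enough volume for all your samples.
3. Collect the zero-hour sample. Add tetracycline to 1 µg/ml in one flask and the same volume of solvent to the other.
4. At 8, 12 and 24 hours, count both cultures, fix an aliquot of each and lyse another for RNA. Process them promptly and in the same way.
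5. Stain with DAPI and score nuclei and kinetoplasts in a few hundred cells per sample, ideally on coded slides. Record 1K1N, 2K1N, 2K2N and abnormal cells separately.
6. Measure VSG mRNA against a stable reference transcript, comparing each induced sample with its time-matched control.
7. Repeat with independent cultures, and plot the proportion in each class over time beside the growth curves.

The class that builds up as the counts flatten tells you where the cells are stalling. Describe the result as arrest under continuous induction, since this design doesn't address whether they could start again.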